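Can a signal fall while the thing it reports is rising? The sensor HyPerRed brightens with hydrogen peroxide, and blue light makes yeast produce peroxide. Yet under continuous blue light the sensor can fade, because the light also bleaches it. Whenever a stimulus reaches the measuring device, the trace records its effects on both device and specimen.

**Exercise**

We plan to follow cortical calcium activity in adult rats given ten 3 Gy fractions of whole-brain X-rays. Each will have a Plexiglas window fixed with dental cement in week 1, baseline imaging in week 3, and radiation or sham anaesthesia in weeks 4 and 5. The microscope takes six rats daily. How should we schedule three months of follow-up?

**Solution**

Before booking sessions, notice that part of the instrument receives the treatment and could be changed by it. The X-rays correspond to the blue light, and the window to the sensor. In mice, this course can degrade such windows. The evidence is thin and the mechanism unknown, so in rats it is a suspicion. Added blur and background would shrink the signals, suggesting neuronal injury.

Bleaching can be corrected with an equally illuminated, peroxide-insensitive sensor. Shams offer no such correction, since their windows receive no dose.

The calendar therefore needs rebuilding, with irradiation before implantation and a separate unirradiated cohort replacing the baseline. Keep the original order only if irradiated and sham windows first prove optically equivalent in living rats throughout follow-up. Otherwise, randomise age-matched rats and implant both groups about 7–14 days after the last fraction, a provisional interval that depends on recovery. Image both around days 28, 56 and 84, taking three from each group daily.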